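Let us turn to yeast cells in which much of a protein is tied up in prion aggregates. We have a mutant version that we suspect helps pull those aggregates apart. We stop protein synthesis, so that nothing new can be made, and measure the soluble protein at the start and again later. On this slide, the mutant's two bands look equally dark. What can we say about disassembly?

We can say little until we see wild type. Stopping synthesis does not stop aggregates from capturing monomer, so in a weak prion variant the soluble pool normally shrinks. Holding it level may take substantial release. Divide soluble protein after by soluble protein before, and compare the mutant's ratio with the wild-type ratio in the same variant, rather than with 1. Then repeat with Hsp104 inhibited by guanidine. If the mutant's ratio is significantly higher than wild type's, and guanidine significantly lowers it, restoring the decline, you have indirect evidence of enhanced disassembly.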